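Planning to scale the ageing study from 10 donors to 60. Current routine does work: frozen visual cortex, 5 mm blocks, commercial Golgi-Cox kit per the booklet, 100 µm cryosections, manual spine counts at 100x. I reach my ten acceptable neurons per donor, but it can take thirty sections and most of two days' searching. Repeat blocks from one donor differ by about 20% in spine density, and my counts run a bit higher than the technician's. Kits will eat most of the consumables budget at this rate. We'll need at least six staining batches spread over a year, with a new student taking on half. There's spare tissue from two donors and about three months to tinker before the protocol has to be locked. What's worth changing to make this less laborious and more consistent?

I'd test colder impregnation to cut the searching, and tighten sampling, counting and batch design for consistency.

- If your blocks are unfixed, try staining in ice water. Thawed tissue digests itself at room temperature, losing neurons and spines. Put barely thawed 3 mm slabs into chilled solution and keep them dark for 30 days, refreshing after a day and then weekly. Distal dendrites may fill less, and the gain is less certain in cortex than cerebellum, so compare usable neurons and spine density with adjacent slabs stained your usual way. If you switch, restain your first ten donors or analyse them separately.
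- Measure the noise. Have everyone count the same 20 to 30 coded segments twice, then compare repeat blocks with one counter. This shows how much of the 20% is counting and how much is tissue or staining.
- Fix the area, layer, dendrite type and distance from the soma. Block differences may partly be anatomical, so confirm location with a Nissl section and spread your ten neurons over two or three blocks.
- Try 150 to 200 µm sections cut perpendicular to the pia, if your objective can reach. Fewer truncated cells should mean less searching. If you only need spine density, accept good segments on identifiable cells without demanding complete trees.
- Scan slides at low power, mark candidates, and collect z-stacks at 100x for blind counting. Agree on written rules with example images and double-count 10 to 15% throughout. Adopt automated counting only if it matches your manual counts.
- Test homemade Golgi-Cox against the kit on adjacent blocks. The usual mix is five parts 5% potassium dichromate, five parts 5% mercuric chloride, four parts 5% potassium chromate and ten parts water, settled in darkness for five days and filtered. It is much cheaper, but needs a hood and mercury disposal. If it performs worse, keep the kit, buy one lot and use smaller blocks at the same volume ratio.
- Balance age, sex and post-mortem interval across batches and operators, so the student never gets mostly young or old donors. Include a reference block in every batch, and analyse with donor as the unit and batch as a covariate.

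Reserve those reference blocks first. Start the temperature and solution comparisons in month one, working on counting and sectioning while they stain. Score them in month two, then have the student run a full rehearsal. Keep only changes that help in both donors.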